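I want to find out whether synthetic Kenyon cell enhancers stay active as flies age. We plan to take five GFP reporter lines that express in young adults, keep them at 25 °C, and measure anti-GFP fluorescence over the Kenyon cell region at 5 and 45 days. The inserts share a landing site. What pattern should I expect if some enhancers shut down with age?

Shutdown should give lines that are bright when young and dark when old. However, you are measuring the output of a population without tracking the population itself. Output can fall because the members go quiet, or because they disappear or become something else.

If one line loses Kenyon cells over those forty days, or their identity drifts, it could produce exactly your predicted pattern. You would describe enhancer silencing and might miss degeneration. Its young brains can't vouch for its old ones, and neither can old brains from a line that stays bright. Whether this will happen in your stocks is unknown.

To claim that an enhancer has become inactive, show that the cells remain, using a marker independent of the transgene. At both ages, co-stain about ten brains per line for Dachshund and GFP, and image the whole depth of the Kenyon cell body clusters. Include age-matched controls to establish normal cluster size and marker intensity at 45 days. GFP loss with normal Dachshund supports shutdown. If both fade from the clusters while other neurons keep their Dachshund, report that time point as inconclusive, and follow up with a nuclear stain and a second marker.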